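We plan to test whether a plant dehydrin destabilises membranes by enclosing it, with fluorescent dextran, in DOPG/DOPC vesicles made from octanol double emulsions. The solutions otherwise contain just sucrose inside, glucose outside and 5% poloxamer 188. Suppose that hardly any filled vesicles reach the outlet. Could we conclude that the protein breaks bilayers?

Your test counts survivors of a delicate assembly step, performed amid plenty of surface-active material. Such material can tear a film as it forms, perhaps by making its tension uneven, and the wreckage looks the same whatever the cargo. You could therefore blame the dehydrin for losses that would happen anyway.

In glycerol-free solutions like yours, 5% poloxamer can rupture vesicles while the octanol pulls away. Labs range from almost total loss to routine success, and nobody knows why.

First run a small protein-free batch with a membrane label, and count dye-filled vesicles. If you find mostly loose oil and glowing background, try 0.1% w/v poloxamer outside and 0.02% inside. If oil then stays attached, evidence from one salt-free setup favours confined flow near 1 mm/s, or more lipid or DOPG. Add the protein only once the blank holds its dye, and compare the two under identical conditions.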